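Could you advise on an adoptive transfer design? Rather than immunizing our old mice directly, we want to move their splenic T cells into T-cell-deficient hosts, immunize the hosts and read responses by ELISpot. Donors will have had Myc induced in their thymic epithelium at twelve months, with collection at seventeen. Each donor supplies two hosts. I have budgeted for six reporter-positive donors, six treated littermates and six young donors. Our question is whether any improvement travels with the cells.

Induce at least eighteen transgenic donors, preferably about two dozen, and classify them by thymic ultrasound before transfer. Six chosen by reporter would probably include only about two with regrown thymi, because the marker is expressed equally in the majority that never respond. Most of your hosts would receive essentially ordinary aged cells.

During the waiting months, image an extra set of unchallenged young, old and induced mice and count the cells in each thymus. Use the regression of count on volume to define enlargement, starting from 50% above mean old-control cellularity, and validate that boundary on a few more animals.

Scan all donors shortly before collection. Keep enlarged, unenlarged, littermate and young donors as four arms, and never combine their cells. Each host inherits its donor's category before immunization, and the donor is your statistical unit. A benefit tied to regrowth should appear in the enlarged arm relative to both other aged arms.

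Include donor health, responder frequency and the all-transgenic comparison in your report. One in three is only a rough planning figure, so scan an early batch before ordering hosts.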